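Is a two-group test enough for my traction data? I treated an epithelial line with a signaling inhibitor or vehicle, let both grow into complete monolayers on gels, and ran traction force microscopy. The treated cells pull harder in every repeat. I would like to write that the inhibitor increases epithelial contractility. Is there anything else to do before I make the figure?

**Best answer:** Add a second coverage first. Control traction can drop around threefold as a sheet closes, so treated cells that simply stay level can look weaker before closure and stronger after it.

Run both groups at about 80% and 100% coverage together, with equal culture time and exposure. Calculate ln(treated/control traction) at each, then estimate the difference with a confidence interval across experiments. Plot absolute traction to see which group moves. If only controls fall, report a missing confluence-associated drop. Evidence for such reversals is limited, so let this test decide for your line.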